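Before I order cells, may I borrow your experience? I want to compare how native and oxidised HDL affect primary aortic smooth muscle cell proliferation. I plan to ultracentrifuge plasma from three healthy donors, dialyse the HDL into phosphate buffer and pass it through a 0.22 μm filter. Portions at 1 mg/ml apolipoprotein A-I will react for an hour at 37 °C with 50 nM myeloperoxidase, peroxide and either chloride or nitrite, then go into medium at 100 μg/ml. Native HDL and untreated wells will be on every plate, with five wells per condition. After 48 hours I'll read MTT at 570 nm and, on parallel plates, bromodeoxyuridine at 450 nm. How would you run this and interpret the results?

Think about what a cell meets when the medium changes. It receives HDL with a tenfold dilution of the reaction mixture, including 5 nM myeloperoxidase. The hypochlorous acid and nitrogen dioxide have already reacted, mostly with HDL, while the resulting protein modifications persist. The enzyme needs fresh peroxide to do more, and the cells release little and clear it quickly. Any oxidant it makes meets millimolar amino acids and abundant protein. It would have to shift proliferation by tens of percent to mislead you, which is unlikely under those conditions.

Leftover peroxide could give the cell a brief shock in its first minutes. However, a tenfold molar excess over apolipoprotein A-I is roughly 360 μM, giving only 36 μM in the well even if none reacted. An hour with the enzyme should consume most of it, and the cells and any pyruvate will remove the remainder. Over the next two days, the lasting difference the cell experiences is the modified HDL.

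I would go ahead, adding the peroxide in small portions and including one arm of HDL incubated with enzyme but no peroxide, which I expect to match native HDL. Use early-passage cells, rest them in low serum for 24 hours, and treat in the same low-serum medium. Seed sparsely enough that they remain subconfluent at 48 hours, and add bromodeoxyuridine for the last 18 to 24 hours.

Compare each oxidised preparation with the same donor's native HDL. If both readouts move together, read that as a change in proliferation caused by oxidation. A fall towards untreated values means HDL has lost a stimulatory effect, whereas a fall below them means inhibition, or toxicity if cells are rounding and detaching. If MTT changes alone, suspect altered metabolism and give more weight to bromodeoxyuridine.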